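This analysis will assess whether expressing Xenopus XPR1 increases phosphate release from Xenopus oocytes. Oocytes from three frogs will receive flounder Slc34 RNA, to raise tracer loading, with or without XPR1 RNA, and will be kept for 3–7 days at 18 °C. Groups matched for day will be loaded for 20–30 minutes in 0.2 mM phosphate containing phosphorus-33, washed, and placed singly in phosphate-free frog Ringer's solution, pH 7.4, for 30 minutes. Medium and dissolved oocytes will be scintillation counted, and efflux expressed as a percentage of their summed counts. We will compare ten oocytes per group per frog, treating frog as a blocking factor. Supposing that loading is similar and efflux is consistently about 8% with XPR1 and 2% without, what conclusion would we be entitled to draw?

The efflux solution contains no phosphate and is held at a single pH, so an exporter that needed external phosphate for exchange, or worked best at another pH, could be underestimated. That would matter if the two groups came out alike, because we could not distinguish an inactive protein from unsuitable conditions. Here, however, release is clearly higher with XPR1, and both groups are in the same solution. A buffer that suppressed export could make the effect smaller, but would not create it.

The comparison can therefore be read directly. Both groups express Slc34, are matched for day and start with similar amounts of tracer, and each oocyte's release is expressed relative to its own total. We will report 8% against 2% released in 30 minutes, a fourfold increase or six percentage points, showing the difference for each frog and a confidence interval from the blocked analysis. Agreement across the three frogs will show that the effect is not peculiar to one batch.

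We will conclude that expressing Xenopus XPR1 increases phosphate release from Slc34-expressing oocytes about fourfold under these conditions, consistent with its acting as a phosphate exporter. Because the increase occurs in phosphate-free Ringer's solution at pH 7.4, we can also state that it does not require added external phosphate.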